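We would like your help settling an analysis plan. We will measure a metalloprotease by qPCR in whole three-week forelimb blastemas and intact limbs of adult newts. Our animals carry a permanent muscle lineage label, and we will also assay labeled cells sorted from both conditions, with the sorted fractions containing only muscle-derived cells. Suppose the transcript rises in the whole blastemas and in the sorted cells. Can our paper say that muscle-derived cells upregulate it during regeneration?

Yes. The sorted samples measure the rise in the very cells your sentence is about.

The claim would be premature if whole blastemas were your only evidence. In adult newts, red cells have nuclei, carry metalloprotease and growth factor transcripts, and build up in the vessels of the regenerate. A bulk increase can therefore originate in blood. Experience with this differs among labs, so anyone relying on bulk tissue should check their target in erythrocytes and in sections of the same age. Your sorted fractions contain no blood cells, which means that red cells cannot account for an increase within them.

You can follow a standard plan.

1. Collect intact limbs and three-week blastemas from independent animals, treating each animal or independent pool as one biological replicate.

2. Dissociate and sort both conditions with the same handling and the same gates for live, single, labeled cells. Keep the routine purity records for your methods section.

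3. Extract RNA from comparable numbers of cells, treat it with DNase, and reverse transcribe equal amounts. Include no-template controls and controls without reverse transcriptase.

4. Confirm that the primers amplify efficiently and that your reference genes are stable between conditions.

5. For each sample, subtract the reference Ct from the target Ct to obtain ΔCt. Subtract the mean intact ΔCt from the blastema ΔCt to obtain ΔΔCt. With efficiencies near 100%, fold change is 2^(−ΔΔCt). Run the statistics on the ΔCt values.

6. Analyze the whole-tissue samples in the same way and show them in a separate panel. That panel describes the blastema overall, while the sorted panel supports the statement about the lineage.

You do not need an erythrocyte preparation or extra staining for this claim. If the rise holds across your sorted replicates, state directly that muscle-derived cells upregulate the gene.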